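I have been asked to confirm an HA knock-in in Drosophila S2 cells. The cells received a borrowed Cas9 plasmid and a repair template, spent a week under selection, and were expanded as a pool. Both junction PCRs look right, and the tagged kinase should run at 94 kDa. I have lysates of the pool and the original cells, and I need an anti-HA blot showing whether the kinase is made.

My first instinct is to run the two lysates side by side and accept any new band of the right size. But the original cells never received Cas9 either, and Cas9 often carries its own tag. In malaria parasites, 3xHA-Cas9 from pDC2-type plasmids can outlast brief selection, giving bands near 168 and 95 kDa. The smaller is only presumed to be a fragment, and I don't know whether fly cells produce it, so I must check.

I will read the plasmid map first. If Cas9 carries HA, I need a third lysate from cells expressing that Cas9 without any tagged kinase. That lane only counts if it shows full-length Cas9. I will run the gel long and image the entire membrane.

A band missing from both controls can be assigned to the kinase, whereas one shared with the Cas9 lane is probably Cas9-derived. The junction PCRs cannot make that distinction. If the bands overlap, I will need a kinase antibody or a clone verified to lack Cas9.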